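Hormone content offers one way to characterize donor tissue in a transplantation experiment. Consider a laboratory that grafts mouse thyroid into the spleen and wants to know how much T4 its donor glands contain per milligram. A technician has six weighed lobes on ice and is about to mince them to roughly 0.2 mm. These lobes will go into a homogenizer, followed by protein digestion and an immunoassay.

The appropriate fragment size depends on what the tissue must do next. When thyroid has to survive in a mouse spleen, very fine mincing can cost the whole graft, probably because it damages too many follicles and capillaries. Perfusion resumes there within about two days, which favors pieces near 0.7 mm delivered through a 20G needle. That advantage is not seen consistently across laboratories, and anyone grafting should confirm it by histology.

These six lobes, however, are going into a homogenizer. No follicle needs to survive, and rupturing one does not destroy its hormone. The technician should mince finely as planned, since keeping large pieces would only make uniform disruption harder.

She should keep the tissue cold and rinse the blade and dish into the sample tube with a measured volume of buffer, so that escaped colloid is retained. She should then homogenize thoroughly, digest to release T4 from thyroglobulin, and run the assay. Multiplying concentration by extract volume and any dilution factor, then dividing by the original tissue mass, gives T4 per milligram.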